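An antibody blot for the enzyme PTEN is meant to show what share of it is oxidized. Yet one chemical treatment produces an oxidized form that a common antibody barely sees, probably because its binding site is hidden. That protein drops out of the tally, and oxidation reads low.

Sequencing can likewise locate cuts in RNA by capturing ends that carry one phosphate. In a *Bacillus* mutant, cuts leaving no phosphate are invisible until the cell trims off two nucleotides, so they appear in the wrong place. Both methods respond to just part of what they are supposed to survey.

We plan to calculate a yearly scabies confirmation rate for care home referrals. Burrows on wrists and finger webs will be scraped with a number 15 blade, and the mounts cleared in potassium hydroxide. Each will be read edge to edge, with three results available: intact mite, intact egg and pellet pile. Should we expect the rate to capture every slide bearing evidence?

A fixed menu of appearances loses whatever has changed appearance. Our menu acts as the antibody or capture step, while cutting and hatching do the changing. Nothing will be displaced, as the RNA cuts are, but remains will pass as debris and the rate will run low.

Broken mites and shells are often present without any whole specimen, and need recording in their own right.

1. Train readers on images of severed legs, mouthparts and body pieces, and of split, halved and slivered shells.
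2. Scan at 100×, recording mites, eggs, mite fragments, eggshell fragments and pellets separately.
3. Photograph slivers and irregular scraps for a second reader.
4. Report the three-category and five-category rates together.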